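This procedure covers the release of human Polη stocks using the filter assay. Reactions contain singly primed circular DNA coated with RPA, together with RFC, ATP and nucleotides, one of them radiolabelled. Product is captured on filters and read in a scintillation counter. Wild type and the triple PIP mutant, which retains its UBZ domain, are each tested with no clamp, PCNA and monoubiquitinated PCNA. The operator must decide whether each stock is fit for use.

1. Record the expected direction first: both clamps reduce synthesis by the triple mutant. Loading appears to impede access to the primer end, and the UBZ stimulates only alongside a PIP box. Requiring unchanged or partly restored counts would reject sound stocks.
2. Start with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC, 20 nM PCNA trimer, 50 mM NaCl and 10 mM magnesium chloride for 10 minutes at 30°C. Other protein ratios may change the inhibition.
3. Subtract a no-polymerase blank. No-clamp counts must be well above background and within the linear range, or a decrease will be hidden.
4. Compare no-clamp counts with a reference stock, because this isolates catalytic activity.
5. Divide each clamp count by the matching no-clamp count. Wild type must exceed one, confirming loading.
6. Release a normally active mutant with both ratios below one. Recheck loading and saturation if counts are equal, and investigate identity or contamination if they rise.
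7. Establish cutoffs from replicate verified stocks, since the supporting evidence is slight and comes from gels, which measure extension differently.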